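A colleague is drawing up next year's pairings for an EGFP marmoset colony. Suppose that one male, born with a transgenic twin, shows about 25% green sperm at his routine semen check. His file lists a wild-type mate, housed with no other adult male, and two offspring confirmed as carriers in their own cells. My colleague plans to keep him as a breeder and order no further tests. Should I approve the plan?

Yes, the plan is sound. The twin and the green sperm would deserve attention in an unproven male. A non-carrier marmoset with a transgenic littermate can have as much as a third or so of his sperm read as fluorescent, and can test positive in blood and untreated skin as well. A new candidate therefore needs PCR on sperm DNA and on skin fibroblasts given at least 5 days of reculture after a freeze and thaw.

This male, however, has confirmed carrier offspring by a wild-type mate. Their transgene came from him, which directly demonstrates the ability that those tests are meant to predict. Whatever makes his sperm fluoresce, and whatever cells he acquired from his twin, he transmits. Sperm PCR or a skin biopsy would not alter his place in the colony.

The pairing record should cite his offspring as the reason for retaining him, and the 25% should not be entered as an expected transmission rate. Approve the pairing for next year without additional testing.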